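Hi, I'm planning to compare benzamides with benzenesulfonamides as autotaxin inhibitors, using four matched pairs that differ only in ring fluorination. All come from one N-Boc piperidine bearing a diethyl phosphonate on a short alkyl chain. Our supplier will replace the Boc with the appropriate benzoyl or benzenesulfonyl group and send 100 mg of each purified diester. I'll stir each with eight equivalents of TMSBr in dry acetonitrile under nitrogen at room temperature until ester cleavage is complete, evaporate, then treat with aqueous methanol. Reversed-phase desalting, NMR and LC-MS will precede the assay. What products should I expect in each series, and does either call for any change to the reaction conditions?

We can start with what the two series share. TMSBr converts each diethyl phosphonate into its bis(trimethylsilyl) ester, releasing two equivalents of ethyl bromide, and aqueous methanol then gives the phosphonic acid. That consumes two of our eight equivalents, leaving ample reagent to cover traces of moisture.

Now we put the two linkers side by side. The benzamide oxygen is the better Lewis base, so it may be reversibly silylated or protonated. Even if it tied up a full equivalent, we would still have a large excess, and the quench would return the amide. Any rate difference could leave more monoethyl ester in one series at a fixed time, but we are running each reaction to completion.

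Could either linker be lost? Tertiary benzamides generally need hot, strong acid to hydrolyze, and cleaving an arylsulfonyl piperidine takes something like concentrated HBr with phenol. Adventitious HBr in dry acetonitrile at room temperature falls well short of either. Methanol does generate HBr from leftover TMSBr, but we evaporate first, so that exposure is small. Ethyl bromide could alkylate a free amine, yet both nitrogens are capped and have no NH. Boc would be vulnerable, but it is gone before the purified diesters reach us. The aryl fluorides also survive, since bromide and acidic methanol will not displace fluoride under these conditions, even from the more electron-poor sulfonyl rings.

At isolation, neither series has a basic amine to carry a hydrobromide into the assay, and both are desalted. The benzamides may show broad or doubled NMR signals from slow amide rotation, which we should expect of pure material, while the planned LC-MS would reveal actual cleavage.

We should therefore obtain the N-benzoyl and N-benzenesulfonyl piperidinyl alkylphosphonic acids, with linkers and fluorines intact. There is little risk that deprotection will distort the comparison, and we can run both series as written.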